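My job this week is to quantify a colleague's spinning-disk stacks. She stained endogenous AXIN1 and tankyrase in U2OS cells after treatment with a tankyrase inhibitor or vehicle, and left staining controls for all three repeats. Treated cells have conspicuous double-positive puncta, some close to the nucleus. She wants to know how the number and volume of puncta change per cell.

Could something else be clustering these proteins? In HEK293 derivatives, adenoviral E1B-55k can gather them into a perinuclear aggregate. Findings vary between labs, so there I would check by co-staining. But U2OS is an osteosarcoma line without E1B-55k, and being near the nucleus doesn't make a punctum suspect.

I'll do the standard analysis. I'll set thresholds from her controls, hold them constant, segment both channels in 3D and test overlap against chance. Then I'll compare per-cell counts, volumes and diffuse signal across repeats, keeping the perinuclear puncta in.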